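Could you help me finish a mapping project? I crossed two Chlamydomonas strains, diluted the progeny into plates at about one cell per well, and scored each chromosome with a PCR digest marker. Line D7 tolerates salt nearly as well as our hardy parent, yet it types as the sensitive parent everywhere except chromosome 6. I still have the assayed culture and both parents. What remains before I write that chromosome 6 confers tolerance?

First, sequence that very culture beside both parents. Your well may have had two founders, and digests can overlook a minority large enough to show in ordinary sequencing. Salt would then enrich any hardy cells.

Read the alignments themselves, since a consensus hides mixtures. Look for both parents' alleles at neighboring sites, and list mutations found in neither parent.

Next, isolate fresh colonies from D7 and repeat the typing and salt test on several. These will share their founder's mutations, so include progeny from another mating. Make your claim once tolerance consistently accompanies chromosome 6.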